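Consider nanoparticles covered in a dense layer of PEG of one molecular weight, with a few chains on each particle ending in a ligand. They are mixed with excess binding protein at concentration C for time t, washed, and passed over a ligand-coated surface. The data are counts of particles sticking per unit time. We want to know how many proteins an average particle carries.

Vacant sites fill at rate kC, so df/dt = kC(1 − f) and occupancy is f = 1 − exp(−kCt). The excess ratio never appears. Equally long neighbours bury the ligand, so even streptavidin–biotin may have k near 10²–10³ M⁻¹s⁻¹, a tentative range worth checking by titration.

With N sites on average, loading is m = Nf and the Poisson empty fraction is exp(−m). Five sites given an hour at 15 nM therefore leave most particles bare.

Raise k by making the background clearly shorter than the tether, and saturate that preparation as a reference. If capture is proportional to loading, m = N × (rate/reference rate).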